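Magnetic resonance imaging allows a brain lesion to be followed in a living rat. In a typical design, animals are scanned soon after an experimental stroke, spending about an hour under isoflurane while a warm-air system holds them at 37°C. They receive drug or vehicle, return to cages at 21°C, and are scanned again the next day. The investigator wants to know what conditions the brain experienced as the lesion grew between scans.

The scanner's temperature record ends just when the animal becomes vulnerable to cooling. Anesthesia increases heat loss through the skin and reduces heat production, and these disturbances can outlast the gas itself. An alert rat given only vehicle may therefore be near 34.5°C three quarters of an hour later, and take hours to rewarm. This can protect injured tissue and alter lesion growth.

A stroke should not be presumed to supply compensating fever. Hypertensive rats with filament occlusions usually sit at 37–38°C even with added warmth, although hypothalamic injury can push temperature higher.

After scanning, rest half of each cage on a 37°C mat for about six hours. Use an implanted, scanner-compatible sensor to record at five-minute intervals through 24 hours, and continue warming if temperature falls again. Judge each animal by its lowest reading, when that occurred and how long it stayed below 36°C, since two groups can agree while both are hypothermic.

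These estimates come from sparse surgical evidence in rats without stroke. Pilot the imaging routine in sham and lesioned animals, noting the air temperature beside their cages.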